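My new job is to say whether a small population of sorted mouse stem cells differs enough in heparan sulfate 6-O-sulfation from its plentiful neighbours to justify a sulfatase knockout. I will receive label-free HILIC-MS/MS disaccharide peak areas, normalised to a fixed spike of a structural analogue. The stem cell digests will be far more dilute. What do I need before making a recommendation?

My 6-O-sulfation figure includes ΔUA,2S-GlcNAc,6S. In solvent standards run this way, it can become unmeasurable before the rest, even the trisulfated disaccharide, probably through internal-standard background. If our spike does add signal, it would distort the dilute digests most and could mimic a biological difference.

I'll request solvent blanks and spike-only blanks, injected ahead of concentrated standards, and compare all channels. Signal only with the spike points to the spike, while signal in both suggests carry-over or contamination. I'll recommend the knockout only if the difference rests on peaks clearly above replicate spiked blanks.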